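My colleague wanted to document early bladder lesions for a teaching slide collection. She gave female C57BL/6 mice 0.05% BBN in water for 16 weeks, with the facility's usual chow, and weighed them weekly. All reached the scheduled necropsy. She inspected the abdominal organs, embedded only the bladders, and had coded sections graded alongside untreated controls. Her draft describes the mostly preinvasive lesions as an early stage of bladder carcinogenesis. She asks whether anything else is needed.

Her sampling and interpretation are sound. The question for a reviewer is whether the bladder is the main site of disease in the animals used. When BALB/c females receive this dose on chow, it usually is not. They tend to develop invasive cancer of the renal pelvis or ureter, with weight loss and early deaths, so mild bladder findings can conceal advanced disease higher up.

Her females are C57BL/6. Upper tract tumors are not expected in that strain within this period, and its females develop bladder cancer slowly. Full survival and mostly preinvasive changes at 16 weeks fit the ordinary course. There is no reason to repeat the work to obtain kidney and ureter sections.

She should finish as planned by assigning each mouse its worst bladder lesion, dividing the number in each category by the number examined, and pairing representative slides with untreated controls. The captions should state strain, sex, feed, concentration and exposure time. With those details included, the collection is ready for use.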